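Dear student,

A microbiologist naturally assumes that an antibiotic acts most strongly beside the microbe making it, and scores the clear gap there. Sometimes, though, test bacteria grow nearby and are inhibited farther out. Nobody knows why, but an active producer can score zero.

A geneticist may similarly trust software that accepts large deletions only when sequencing depth falls far enough. A real deletion can fail, possibly through uneven coverage, and an affected person is reported as a carrier. Both have let the textbook positive define what counts, so exceptions become negatives. Now consider your proposal.

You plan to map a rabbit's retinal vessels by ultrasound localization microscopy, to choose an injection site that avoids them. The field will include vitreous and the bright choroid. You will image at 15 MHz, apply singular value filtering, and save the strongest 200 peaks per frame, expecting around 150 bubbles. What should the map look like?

Your textbook positive is a bright bubble, and a dim retinal one is the distant inhibition or the rejected deletion. I would expect a beautiful choroid with few retinal vessels, perhaps none, so you might put the needle through a vessel believing the site clear. The likely explanation is that clutter and noise join choroidal bubbles in using up the places, although the evidence is thin.

Please don't take comfort from your margin of fifty, because a whole layer can disappear despite it. Before calling any area avascular, reconstruct the same frames with the cap off, and look for continuous vessels standing out against the vitreous. Like permissive deletion calling, this can let in false positives, and here they prevent measurement. For the working map, register the frames, filter out remaining tissue signal, and subtract the standard deviation of vitreous intensity before localization. Choose your site once the layers are distinct and the vitreous nearly empty, without any forced count.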